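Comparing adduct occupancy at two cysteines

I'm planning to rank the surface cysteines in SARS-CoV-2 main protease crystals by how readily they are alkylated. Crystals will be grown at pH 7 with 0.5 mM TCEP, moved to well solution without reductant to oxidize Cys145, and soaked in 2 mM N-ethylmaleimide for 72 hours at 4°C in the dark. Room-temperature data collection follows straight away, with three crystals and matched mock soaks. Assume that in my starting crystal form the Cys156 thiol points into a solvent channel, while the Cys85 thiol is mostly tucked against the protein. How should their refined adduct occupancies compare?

Let's imagine that we got the ranking wrong despite clean mock soaks. One possible culprit is the oxidation step, since an oxidised Cys156 could not react with N-ethylmaleimide. Most of it would have to be blocked, though. Ordinary surface thiols oxidise much less readily than the activated Cys145, and substantial oxidation would probably show in the mock maps.

We could also miss a mobile adduct in the solvent channel, because occupancy and B factors trade off during refinement. That may lower the Cys156 estimate, but reversing the order would also require appreciable labelling of Cys85.

Could 72 hours allow that through protein breathing? Small N-ethylmaleimide should penetrate the crystal and persist long enough at pH 7 and 4°C to label accessible sites. However, addition needs a thiolate and room for the ring, and a tucked site in a cold lattice is disfavoured on both counts.

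We should expect clearly higher occupancy at Cys156, roughly half to full, with little or no interpretable adduct at Cys85. Omit maps and sensible B-factor restraints should support that ordering. It describes reactivity in this crystal form, and because Cys156 may saturate, the occupancy ratio will not give us a ratio of rates.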